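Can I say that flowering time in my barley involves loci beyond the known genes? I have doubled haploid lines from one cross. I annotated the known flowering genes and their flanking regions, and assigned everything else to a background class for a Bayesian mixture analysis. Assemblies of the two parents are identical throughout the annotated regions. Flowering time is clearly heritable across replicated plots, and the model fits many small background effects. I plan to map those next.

Yes, you can say that for this cross, and mapping is the right next step.

There is a setting in which background effects mislead. When causal variants segregate inside a small annotated class, a model such as BayesRC can hand their effects to correlated markers in the larger class. The amount varies so much that you would need to simulate traits with all causes inside the annotation, and see whether refitting reproduced your background counts.

Your parents, however, are identical across the annotated regions. Nothing there segregates among the lines, so there is no annotated effect for a background marker to borrow, and no all-inside trait to simulate. The genetic differences you see must arise elsewhere.

Check that independent chains agree, sum inclusion probabilities across linked markers, and follow up the best-supported intervals. Avoid equating the number of fitted markers with the number of genes, because linkage blocks in a biparental cross are long. The known genes may of course still explain variation in other crosses.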